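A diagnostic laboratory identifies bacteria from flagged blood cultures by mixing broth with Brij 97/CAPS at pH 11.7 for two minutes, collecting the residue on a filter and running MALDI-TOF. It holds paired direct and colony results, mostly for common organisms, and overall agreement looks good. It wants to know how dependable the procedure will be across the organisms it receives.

Quoting overall agreement would overstate reliability for any species that the preparation destroys. The reason is that:

Overall agreement = sum of (each species' share of bottles × its identification rate).

A rare species can therefore always fail while barely moving the total. Each rate depends on cells staying intact until filtration. Cutibacterium acnes, despite its thick wall, and often Neisseria meningitidis reportedly lyse in this buffer and drain away, beyond the reach of later extraction. Tolerance must consequently be measured species by species.

Split the records by colony identification. Test important species in seeded bottles containing blood, with an Escherichia coli control, and confirm that their colonies identify. For persistent failures, filter equal blood-free portions exposed to buffer or saline. Ordinary handling losses affect both and cancel in the ratio:

Relative recovery = cells retained after buffer ÷ cells retained after saline.

Count microscopically, since intact dead cells remain identifiable. If recovery is low and only the saline portion identifies, change the chemistry or use untreated subcultures. Published support is thin and inconsistent, so let your own check decide.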